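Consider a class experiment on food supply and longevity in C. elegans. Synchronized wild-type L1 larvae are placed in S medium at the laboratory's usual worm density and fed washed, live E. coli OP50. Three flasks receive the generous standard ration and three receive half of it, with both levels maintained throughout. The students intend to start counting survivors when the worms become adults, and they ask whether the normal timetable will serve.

The normal timetable should serve. Reducing food from hatching is risky when the bacteria have been heat-killed, because even a twofold dilution may then arrest larvae as dauers, probably through loss of heat-sensitive nutrients. With such food, one postpones restriction until adulthood or first tests that larvae mature. These flasks, however, contain live bacteria, which can generally be diluted tens of times from a generous ration before arrest occurs. Halving lies well within that margin. The students should proceed as planned, note when each flask reaches adulthood, and compare the survival curves as usual.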